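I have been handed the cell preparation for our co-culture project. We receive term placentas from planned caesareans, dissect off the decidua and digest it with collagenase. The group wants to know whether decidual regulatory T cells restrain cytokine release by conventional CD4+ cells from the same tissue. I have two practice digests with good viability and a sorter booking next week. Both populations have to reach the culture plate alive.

My first thought is the blood recipe: CD25-high CD127-low for Tregs and CD25-low CD127-positive for responders. But some decidual Tregs express CD127, so I would be discarding part of the population I want to test. CD26 should divide the lineages better, since it is low on Tregs and present on most conventional cells.

The responders need thought too. Most decidual CD4+ cells are effectors, and PD-1 rises on both lineages. The PD-1-high FOXP3-negative cells are probably conventional effectors, although that reading rests on expression data. Removing them as possible regulators would leave me unusually quiet responders.

This is my plan.

1. I will stain for viability, CD3, CD4, CD25, CD26 and CD127, then plot CD25 against CD26 within live CD4+ T cells.
2. I will draw the Treg gate around CD25-high CD26-low cells, whatever their CD127.
3. I will take responders as CD25-low/intermediate, leaving a gap below the Tregs and making no exclusions on CD127, PD-1 or TIGIT.
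4. Before committing to boundaries, I will surface-stain a spare, identically digested aliquot, fix it and stain for FOXP3 and Helios. I will overlay the double-positive cells on the CD25/CD26 and CD25/CD127 plots.
5. For each candidate gate, I will divide the double-positive cells inside it by all cells inside it to get purity, and by all double-positive CD4+ cells to get recovery. I need both across several donors, because purity cannot reveal what I discarded.
6. I will repeat the intracellular stain on a little of each sorted fraction.

Results differ between labs, so those checks must show that CD26 helps here. Even at roughly four-fifths purity I would only have an enrichment, and suppression by cells sorted this way remains unproven. Any matched blood controls will keep their CD25/CD127 gates.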